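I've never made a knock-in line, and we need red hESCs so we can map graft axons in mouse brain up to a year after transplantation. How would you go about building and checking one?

I'd put CAG-tdTomato into AAVS1, which resists silencing better than random integration. Choose a membrane-targeted version if fine terminals matter most. Allow three to four months.

1. Nucleofect a million low-passage cells with Cas9 RNP and 2 to 5 µg of an established puromycin gene-trap donor, then plate with ROCK inhibitor.
2. After 72 hours, select with about 0.5 µg/ml puromycin and pick 24 clones.
3. Sequence both junctions and any untargeted allele, and exclude extra copies and backbone by ddPCR.
4. Check karyotype, 20q11.21, pluripotency and mycoplasma, then bank three clones.
5. Confirm that neurons stay red after two to three months, since even AAVS1 can silence during differentiation.
6. Pilot two clones in mice. Silencing in grafts is hard to predict, so identify neurons by human nuclear antigen and NeuN, then count the red fraction at early and late time points.

For mapping, stain with anti-RFP, as native fluorescence misses thin axons. Co-stain for human NCAM, or you may miss axons from silenced neurons and underestimate projections.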